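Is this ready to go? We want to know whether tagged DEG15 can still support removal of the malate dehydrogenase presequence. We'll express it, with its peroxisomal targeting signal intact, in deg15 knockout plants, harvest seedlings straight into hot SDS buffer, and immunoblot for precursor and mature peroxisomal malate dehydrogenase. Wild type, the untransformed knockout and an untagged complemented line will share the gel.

You are relying on one readily formed product, which can mislead when there is another way to form it. In a tube, this precursor is cut to mature size by unrelated or nonspecific protease activity. Bacterial DEG15 can therefore look competent while failing on thiolase and citrate synthase, even with calcium and calmodulin, which is why those two decide in vitro assays.

That false positive needs an indiscriminate protease with access to the precursor. Your cleavage takes place inside the plant, where processing of malate dehydrogenase depends on DEG15, and the knockout leaves it as precursor. Mature protein in your transformants can therefore be credited to the construct. Run the experiment as written, and read restoration of the mature band as showing that the tagged enzyme supports processing.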